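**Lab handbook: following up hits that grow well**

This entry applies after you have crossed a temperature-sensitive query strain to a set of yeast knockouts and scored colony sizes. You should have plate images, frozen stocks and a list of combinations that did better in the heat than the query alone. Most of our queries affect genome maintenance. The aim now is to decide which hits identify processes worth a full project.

The customary follow-up is to remake the strain and accept the hit if it grows again. However, remaking it also repeats the selection for cells that have recovered the unstable query protein, and a mutagenic query supplies variants even at permissive temperature. Two isolates can mislead you in the same way.

1. **Blot before anything else.** Take the stocks you scored, plus the query and wild type. Start them cool, then hold them at restrictive temperature until the query's protein is depleted. Include a loading control. A substitute isolate will not do, because it may carry different mutations.

2. **Read each lane against the query alone.** If the band is back, record "rescue associated with restored protein" and suspend the pathway interpretation. That strain no longer has the shortage you meant to study.

3. **Knock out another dedicated pathway member.** For nucleotide excision repair, choose RAD2, since RAD1 and RAD10 also serve recombination. No improvement means the pathway is probably not responsible.

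4. **Dissect new tetrads for anything important.** Include expected hits that scored neutral, because suppression can conceal lethality. Blot rare survivors, which may be suppressed, and consider a degron to deplete the protein by another route.

5. **Backcross, complement and sequence the query allele.** These show whether rescue depends on the knockout or on another change. Do not write "suppressor" beforehand, since the knockout might raise protein levels itself and we have no reliable figure for how often suppressors arise.

6. **Start a project only when the results agree.** Require low protein, a concordant second knockout, and rescue that cosegregates with the deletion and vanishes on add-back. A faint band alone leaves restored activity or bypass possible. If your query protein normally persists in an inactive state, let the genetic tests decide.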